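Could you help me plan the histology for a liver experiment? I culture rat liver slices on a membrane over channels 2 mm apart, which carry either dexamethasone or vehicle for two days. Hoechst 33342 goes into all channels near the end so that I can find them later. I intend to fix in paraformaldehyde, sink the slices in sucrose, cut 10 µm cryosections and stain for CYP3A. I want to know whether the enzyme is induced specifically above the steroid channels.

Book two microscope sessions, because you need to photograph the Hoechst before any liquid touches the sections. A dye pattern that has survived paraformaldehyde and sucrose can still spread to every nucleus on rehydration, probably because leftover dye reaches cells that are now all permeable. If you image only after staining, or even in the first wash, your channels may look broadened or vanish.

This behavior is known qualitatively from tumor slices, with no measured rate or tested mechanism. Check it in liver by photographing a spare section dry and again after adding buffer.

1. Photograph the stripes in the intact slice if you can, then cut serial sections at right angles to them.
2. Bring frozen slides to room temperature in a sealed container with desiccant, so that moisture does not condense on them. Let them air-dry away from light.
3. In the first session, scan the entire bare, dry section for dye and tissue outline. Use no mountant or coverslip. Proceed only when you can see the bands and the labeled surface that faced the channels.
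4. Stain that section for CYP3A, with a nuclear counterstain if you like, and scan it in the second session. If a slide gets wet too early, use its dry neighbor as the map.
5. Register the scans using vessel openings and tissue edges. Keep CYP3A out of this decision.
6. Copy the channel centers from the dry scan. In strips of identical width and depth, calculate CYP3A-positive area divided by tissue area, and compare steroid with vehicle.

Verify that the bands lie about 2 mm apart and agree with your photograph, and that registration error is small beside the strip width. Steroid may also reach the intervening tissue, so confirm your spacing by measuring how far induction extends from a lone channel at your top dose.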